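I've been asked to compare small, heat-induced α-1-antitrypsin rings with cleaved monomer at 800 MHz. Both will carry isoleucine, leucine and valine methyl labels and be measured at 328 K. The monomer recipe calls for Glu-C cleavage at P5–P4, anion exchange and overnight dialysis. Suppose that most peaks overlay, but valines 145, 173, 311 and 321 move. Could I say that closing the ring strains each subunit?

I'd be assigning a difference to one sample when I have deliberately modified the other. A subtraction can't tell me which side changed. If making the model leaves it slightly unlike the thing it models, its own defect appears as a property of my specimen.

So what does my monomer have in sheet A? Only the loop upstream of the cut goes in, and a cut at P5–P4 supplies four fewer residues than one at P1–P1′. The rings have a full-length strand. The shortfall is known to shift methyls around the base of the sheet by up to roughly 0.3 ppm, and those four valines report on it. I would see apparent strain even in perfectly relaxed rings. A high melting temperature or a normal-looking crystal structure for the monomer wouldn't exclude this.

I therefore need monomer cut at P1–P1′ by chymotrypsin before claiming anything. Much of the antitrypsin will be trapped in covalent complex, so I'll reserve extra and pilot the digest: about 1:1.5 enzyme to antitrypsin by moles, overnight at 37 °C. After quenching, I'll purify the free cleaved form by anion exchange and confirm the cut by mass spectrometry. I expect a nearly perfect overlay in matched buffer at 328 K, and I'll attribute any shift that disappears to strand length.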